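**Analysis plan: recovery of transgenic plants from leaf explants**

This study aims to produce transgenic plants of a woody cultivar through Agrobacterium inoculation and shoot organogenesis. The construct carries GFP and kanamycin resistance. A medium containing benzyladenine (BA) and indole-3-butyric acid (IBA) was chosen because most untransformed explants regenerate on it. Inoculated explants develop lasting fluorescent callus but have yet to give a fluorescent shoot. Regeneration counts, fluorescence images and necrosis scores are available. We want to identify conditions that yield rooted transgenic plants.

The usual approach would retain the medium and intensify infection or raise the IBA dose. However, lasting fluorescence shows that DNA delivery already works, and infected cells under selection may need different hormones from untreated tissue. Related auxins are not interchangeable, so indole-3-acetic acid (IAA) may succeed where extra IBA does nothing. We will therefore screen media again on inoculated explants under selection.

**Treatments.** We will cross BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each of IAA and IBA at 0.1 to 0.5 mg/L in steps of 0.1, since wider steps could miss the response. Explants will stay on their assigned combination from preculture through shoot formation. The original medium will serve as a control.

**Fixed conditions.** Basal medium and explant type will remain unchanged. Infection will start at OD600 0.8 with 72 hours of co-cultivation, provided fluorescence lasts and necrosis is limited. After a timentin wash, explants will receive 150 mg/L timentin and 50 mg/L kanamycin, renewed fortnightly. Selection must suppress uninoculated controls.

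**Sample size.** A 95% chance of at least one success requires about 3/p explants, or 150 per treatment at a rate p of 2%. Each treatment will span at least four plates and several infection batches.

**Primary outcome.** After two dark weeks and about four in light, media will be ranked by independent GFP-positive shoots per inoculated explant.

**Confirmation.** Stunted buds will elongate on the explant in darkness for about five weeks, then root under selection with 0.05 mg/L naphthaleneacetic acid. Plants confirmed by transgene PCR, negative vir PCR and Southern blotting will be reported separately. Most buds may be lost, leaving a yield of about 2% at best.

**Limits.** For scarce grapevine material, we would concentrate around 2.5 mg/L BA with 0.4 mg/L IAA. Evidence for that optimum is thin and specific to one cultivar, so neighboring doses would still be tested.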